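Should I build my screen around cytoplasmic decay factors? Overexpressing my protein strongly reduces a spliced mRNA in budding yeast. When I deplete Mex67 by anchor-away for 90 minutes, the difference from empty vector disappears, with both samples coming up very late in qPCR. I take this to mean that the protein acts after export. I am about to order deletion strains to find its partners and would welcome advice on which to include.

**Best answer:** Hold the order, because you have not yet excluded a nuclear mechanism. The exosome can degrade mRNA trapped in the nucleus. If your control is already near the detection limit, repression becomes invisible wherever your protein acts.

Delete RRP6 in the anchor-away strain, keeping unblocked and RRP6-positive controls. Take a baseline, then sample empty-vector cells 15, 30, 60 and 120 minutes after adding rapamycin. Use the earliest time when old cytoplasmic message has mostly decayed but spliced RNA remains plentiful enough to drop severalfold.

Normalise spliced and unspliced RNA separately to SCR1. Calculate 1 − spliced(overexpression)/spliced(empty vector) within the same strain, treatment and time, and compare with baseline.

Labs report mixed results, and applying this to anchor-away is an inference from limited mex67-5 evidence. Check that the deletion really raises your blocked control, and confirm retention by in situ hybridisation.

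If repression reappears, include nuclear factors. If it stays absent despite an abundant control, a cytoplasmic screen is more defensible, although a requirement for Rrp6 itself remains possible. A control that stays faint settles nothing.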